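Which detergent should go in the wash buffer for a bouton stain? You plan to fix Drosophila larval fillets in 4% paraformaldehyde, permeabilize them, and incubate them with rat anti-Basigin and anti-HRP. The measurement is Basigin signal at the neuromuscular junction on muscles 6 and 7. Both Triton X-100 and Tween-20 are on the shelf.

Choose Tween-20. It is workable and is reported to be required for this antibody, although its advantage over Triton is unproven.

Your order of steps can stay. Fixing ahead of this primary can leave Basigin undetectable in the epidermis, and work on those cells calls for applying the antibody to live fillets. You are scoring neuromuscular junctions, which stain after fixation. Fix for 18 minutes at room temperature, try 0.3% Tween-20 as a starting concentration, and add the primaries as planned.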